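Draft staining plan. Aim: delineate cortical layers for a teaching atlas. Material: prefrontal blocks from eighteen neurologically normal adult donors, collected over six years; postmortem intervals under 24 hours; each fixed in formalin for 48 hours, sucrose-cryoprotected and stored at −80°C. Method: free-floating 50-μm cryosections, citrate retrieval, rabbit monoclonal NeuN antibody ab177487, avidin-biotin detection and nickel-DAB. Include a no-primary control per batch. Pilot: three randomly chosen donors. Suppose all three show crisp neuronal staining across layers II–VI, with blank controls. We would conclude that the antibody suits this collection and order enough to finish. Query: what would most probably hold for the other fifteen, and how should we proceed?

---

The atlas needs differences in neuronal size and packing to appear as visible layers. That requires the NeuN epitope to survive in each block and the reagents to reach it, so the issue is whether the fifteen untested donors could differ from the pilot in either respect.

Prolonged formalin exposure is a major cause of weak NeuN staining in human collections according to some reports, though findings are mixed. In any case, every block here received the same short fixation, and citrate retrieval is included. Postmortem degradation could vary, although intervals under 24 hours make differences in intensity more likely than outright failure. Six years of collection would matter much more if the tissue had remained in fixative. Cryoprotected blocks at −80°C should retain antigen well, and random selection means that the pilot was not chosen for its good condition.

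Biological variation also looks manageable. NeuN can decline with neuronal injury or terminal hypoxia, which a normal neurological history does not entirely exclude, but laminar boundaries remain readable with moderately paler cells. Cajal-Retzius cells normally lack NeuN, yet layer I is recognized by its sparseness anyway. Lipofuscin autofluorescence is irrelevant to nickel-DAB, while blank controls argue against troublesome endogenous peroxidase or biotin. Incomplete penetration through 50 μm could bias cell counts, but no counts are intended, and crisp pilot sections directly demonstrate the picture required.

Three successes cannot guarantee fifteen more, but nothing in the stated handling suggests a subgroup likely to behave differently. An occasional poor block would also be obvious on inspection.

Most or all of the remaining donors will very probably show clear staining across layers II to VI, with some variation in darkness. It is reasonable to order the antibody and finish the collection as drafted, keeping the planned control in each batch.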